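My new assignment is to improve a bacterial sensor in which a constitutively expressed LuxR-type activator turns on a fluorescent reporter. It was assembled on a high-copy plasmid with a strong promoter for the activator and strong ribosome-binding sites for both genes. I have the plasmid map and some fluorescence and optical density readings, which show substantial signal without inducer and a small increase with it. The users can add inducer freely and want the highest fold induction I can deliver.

The map makes me suspect far too much activator. Strong translation looks like insurance for full induction, but a large surplus can activate transcription without ligand and depress induced output. Cutting translation a hundredfold or more could improve both.

First, I will knock out the activator. If uninduced signal vanishes, lowering expression should help. If it remains, I need to fix the reporter promoter or readthrough instead.

Second comes the decisive change. I will give the activator BBa_B0033, nominally 1% of BBa_B0034, since a medium site could still leave it in excess. I will compare that with the original and an even weaker design using an inefficient non-canonical start codon. Reporter translation stays strong throughout.

Third, I will collect full dose responses and fit background-corrected fluorescence per optical density to S = b + (a − b)c^h/(EC50^h + c^h). Here c is inducer concentration, b is baseline, a is plateau, h is the Hill coefficient and EC50 is the half-maximal concentration. I will inspect a and b separately, since they can move in opposite directions.

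Fourth, I will pick the highest S(c)/b at the working dose. EC50 will probably rise severalfold or more. A 95% response needs c ≥ EC50 × 19^(1/h), roughly ten to twenty times EC50, so I will stop weakening when that margin goes or the ratio stops improving. Trace detection would need a separate sensitivity fix, such as S107R in BjaR.

Fifth, I will verify that the baseline is distinguishable from autofluorescence, because tiny denominators inflate ratios. If screening turns up start-codon mutants, I will try reproducing their behavior with a weak ribosome-binding site.

The support for this is narrow, resting on BjaR in one E. coli strain, so my own curves must decide. With a weak promoter, low copy number or unstable activator, weakening could cost output. With a repressor, it would usually increase leak.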